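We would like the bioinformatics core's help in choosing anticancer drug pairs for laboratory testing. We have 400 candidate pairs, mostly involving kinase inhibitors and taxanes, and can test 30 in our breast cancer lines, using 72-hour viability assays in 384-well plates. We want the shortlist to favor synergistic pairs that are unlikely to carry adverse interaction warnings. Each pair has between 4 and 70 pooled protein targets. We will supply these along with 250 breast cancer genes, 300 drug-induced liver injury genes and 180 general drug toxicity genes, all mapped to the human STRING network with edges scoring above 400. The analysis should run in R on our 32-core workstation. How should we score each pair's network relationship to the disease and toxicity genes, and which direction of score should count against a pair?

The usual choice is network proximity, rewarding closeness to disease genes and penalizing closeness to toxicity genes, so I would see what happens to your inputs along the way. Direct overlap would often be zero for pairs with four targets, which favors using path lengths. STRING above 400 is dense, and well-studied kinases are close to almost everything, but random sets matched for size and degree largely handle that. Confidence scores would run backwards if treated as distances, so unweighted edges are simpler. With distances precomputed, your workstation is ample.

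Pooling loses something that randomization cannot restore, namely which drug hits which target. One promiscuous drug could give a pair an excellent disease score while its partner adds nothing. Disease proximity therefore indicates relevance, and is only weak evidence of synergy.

Would a good pair have any reason to lie far from toxicity genes? Such lists typically include the apoptosis and stress genes through which anticancer drugs work, so closeness could reflect efficacy as easily as harm. That leaves the sign undetermined.

No further argument fixes it, but the limited experimental evidence available runs against intuition. By raw separation, synergistic pairs free of warnings are usually nearer to both kinds of gene than antagonistic, flagged pairs are. Scoring which genes a spreading signal preferentially reaches distinguishes them moderately well, with adverse pairs showing more liver injury and general toxicity enrichment. This does not extend to cardiotoxicity or neurotoxicity.

I would therefore run a random walk from the pooled targets with restart probability 0.5, retain non-seed genes above the elbow of the probability curve, and calculate positive-tailed normalized enrichment for each list in fgsea. Subtract the average toxicity enrichment from the disease enrichment, so that weak disease reach and strong toxicity reach both count against a pair. Verify that pairs with known outcomes sort correctly, then choose the highest 30, replacing any with serious warnings in an interaction database, since target networks can miss metabolic conflicts. Your assays must still establish synergy.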